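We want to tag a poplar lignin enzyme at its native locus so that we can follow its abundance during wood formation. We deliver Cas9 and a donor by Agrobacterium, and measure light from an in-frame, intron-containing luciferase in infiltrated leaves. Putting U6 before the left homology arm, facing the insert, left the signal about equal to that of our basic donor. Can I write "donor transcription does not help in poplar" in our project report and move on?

That sentence would turn a result about one position and orientation into a claim about a species. U6 can be useless at the left end yet raise knock-in severalfold from the right. Moving on with the basic donor could also cost you a round of regeneration that yields nothing.

Make a matched donor with U6 beyond the right arm, pointing back through the insert. Run it beside your existing two, with guide sites flanking each entire module and the same Cas9 and guides throughout. At two days, calculate each donor's luminescence divided by the basic donor's. Do this in three or more independent experiments and advance the best design.

Try this before switching to a polymerase II promoter. U6 may stop early, but a partial transcript may be enough to open the donor duplex.

Support for the right end is thin, and poplar could behave differently, which is why you should screen both. Crediting any gain to transcription would also take an inactive-promoter control. For now, write that forward U6 outside the left arm gave no gain at this locus.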